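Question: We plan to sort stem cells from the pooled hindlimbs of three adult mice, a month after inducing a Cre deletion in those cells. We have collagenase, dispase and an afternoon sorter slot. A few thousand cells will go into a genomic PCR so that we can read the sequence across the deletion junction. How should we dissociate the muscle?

Best answer: You will be detaching live cells just before examining them, and cells can change in response to such treatment. Cultured muscle precursors transfected in suspension, for instance, form few fibres, possibly because detachment and the polymer reagent stress them. In your tissue, digestion activates p38 and JNK, reducing stem cell survival and engraftment.

To mislead you, however, that response has to reach the thing you measure. Your junction was formed weeks earlier, and kinase signalling won't rewrite it. Some cells will die, but you aren't estimating a proportion, and three mice leave ample template.

Use a conventional collagenase and dispase digestion of about 90 minutes at 37 °C, then filter, stain, sort and extract the DNA.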